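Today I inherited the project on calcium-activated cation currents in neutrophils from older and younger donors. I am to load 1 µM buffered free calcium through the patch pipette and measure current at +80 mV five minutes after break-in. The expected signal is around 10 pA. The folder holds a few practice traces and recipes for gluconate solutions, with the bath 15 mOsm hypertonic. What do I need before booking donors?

I need a blocker in that bath. Five minutes of dialysis will activate the volume-regulated anion current despite the hypertonicity, and enough gluconate could enter to distort a 10 pA signal. Perforated patch would avoid this, but then I could not load buffered calcium. I will therefore use 100 µM NPPB throughout, first checking that it spares my current, ideally evoked with ionomycin in perforated cells. Since I cannot assume complete block, I will end pilot recordings in chloride, with matched free divalents and corrected junction potentials, and look for increased outward current.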